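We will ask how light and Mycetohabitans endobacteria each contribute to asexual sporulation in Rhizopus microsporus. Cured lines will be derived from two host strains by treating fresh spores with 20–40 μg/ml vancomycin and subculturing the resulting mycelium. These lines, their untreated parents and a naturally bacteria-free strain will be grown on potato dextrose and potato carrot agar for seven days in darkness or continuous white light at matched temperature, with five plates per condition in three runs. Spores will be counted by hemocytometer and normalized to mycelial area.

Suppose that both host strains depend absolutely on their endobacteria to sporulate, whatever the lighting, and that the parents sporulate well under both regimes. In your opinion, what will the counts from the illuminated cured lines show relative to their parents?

Vancomycin is a large glycopeptide that blocks cell wall synthesis by binding peptidoglycan precursors. It crosses the outer membrane of Gram-negative bacteria very poorly. Mycetohabitans is a Gram-negative relative of Burkholderia, and it is further sheltered inside the fungal cell, so 20–40 μg/ml is very unlikely to eliminate it. Subculturing will simply carry the bacteria forward, and the plan includes no check that they are gone.

I therefore expect the illuminated "cured" lines to sporulate well, with counts per unit area close to those of their parents. The same should happen in darkness. Truly cured lines would produce essentially no spores under the stated dependence, so these counts could be misread as showing that the bacteria are dispensable. The naturally bacteria-free strain cannot reveal the failure, because it sporulates independently of them.

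The authors should cure with an agent that reaches these bacteria, such as ciprofloxacin, and confirm their absence by bacterial PCR and microscopy after drug-free passages, before comparing light regimes.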